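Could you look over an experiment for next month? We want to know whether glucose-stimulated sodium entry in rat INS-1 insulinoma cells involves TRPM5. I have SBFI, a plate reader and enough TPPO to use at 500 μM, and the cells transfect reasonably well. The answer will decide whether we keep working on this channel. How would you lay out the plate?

Most people would start with glucose plus or minus TPPO and drop the channel if the signal didn't fall. That reasoning fails in HGT-1 gastric cells. There, your dose raises the SBFI signal on its own and about doubles the response with caffeine, although silencing TRPM5 removes most of caffeine's effect. I can't say whether INS-1 cells will follow suit, so let the plate tell you.

Use 500, 150 and 50 μM TPPO. For each dose, include matched solvent, high glucose, TPPO in basal glucose and TPPO in high glucose. Add TPPO wells without dye to check background.

Look first at TPPO in basal glucose. A rise might come from other ion channels, or perhaps the vehicle, but either would disqualify that condition. If a dose expected to block leaves baseline and background untouched, compare the glucose-evoked increase over TPPO alone with the increase over solvent alone. A smaller increase supports TRPM5's involvement.

If no dose qualifies, transfect TRPM5 siRNA, confirm silencing, and decide the project's future against mock and non-targeting controls.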